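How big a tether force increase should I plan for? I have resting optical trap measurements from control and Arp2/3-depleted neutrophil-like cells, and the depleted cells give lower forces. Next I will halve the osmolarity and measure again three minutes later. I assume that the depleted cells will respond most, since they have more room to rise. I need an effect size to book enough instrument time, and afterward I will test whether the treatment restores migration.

Plan for no detectable increase in either line. It seems natural that opening surface folds should take extra force, but under mild shock they apparently give up area at almost constant tension. Starting low does not mean that a cell is any closer to running out of folds. Results do vary among laboratories, so check this in your own cells as follows.

1. Compare the area needed with the area stored. For a roundish cell, the area ratio equals the volume ratio to the two-thirds power. Twofold swelling therefore calls for about 60% extra, and neutrophils store about 100%. That puts your expected after-to-before force ratio near 1.0.

2. Use each cell as its own control, and run an isotonic exchange to reveal handling effects. Measure volume separately at the same three-minute mark, ideally on the same coating.

3. Book time according to precision. If a 15% rise is the least you would care about, use pilot variability to choose enough pairs for the interval around an unchanged ratio to exclude 1.15. Also show that your trap picks up Arp2/3 inhibition in control cells. Nonsignificance alone cannot rule out a small rise, and one time point can miss a brief one.

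4. Report apparent tension as T = F²/(8π²κ), where F is tether force and κ is bending rigidity. With κ fixed, a force ratio of 1.15 means a tension ratio of about 1.32. The value combines bilayer tension and membrane–cortex adhesion.

5. If your project requires higher tension, run a series of lower osmolarities until force leaves its plateau, and exclude conditions that damage the cells.

6. Interpret migration separately. Swelling can rescue a phenotype without restoring tension, perhaps through curvature, cell shape or other osmotic effects. Invoke tension only if you measured a change, and try an independent deformation such as confinement under agarose.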